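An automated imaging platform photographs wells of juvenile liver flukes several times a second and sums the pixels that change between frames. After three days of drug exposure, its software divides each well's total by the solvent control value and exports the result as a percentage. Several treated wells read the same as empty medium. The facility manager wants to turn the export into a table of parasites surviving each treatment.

Above background, the signal is roughly the number of living flukes multiplied by their average movement. That product reaches zero when either factor does, so a blank-level reading fits both complete death and complete survival with paralysis. Higher doses cannot separate these, because juveniles may remain alive for days at a thousand or so times the motility IC50.

Label the export "relative motility", and measure the first factor independently. Apply fluorescein diacetate and propidium iodide to the imaged wells, verify live and killed controls, and compute survival as 100 × green-only flukes / flukes examined. Otherwise, report survival as undetermined.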